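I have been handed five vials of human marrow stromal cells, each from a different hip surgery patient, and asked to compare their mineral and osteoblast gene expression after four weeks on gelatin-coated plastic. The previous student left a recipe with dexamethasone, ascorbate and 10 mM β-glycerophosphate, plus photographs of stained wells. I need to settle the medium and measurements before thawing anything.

Would these five actually get the same treatment? Their alkaline phosphatase could differ greatly, so they would liberate different amounts of phosphate, increasing as they differentiate and dipping whenever I feed. Phosphate moves the very genes I am comparing. Less β-glycerophosphate would only dampen those swings.

I'll drop it and give 3 mM sodium phosphate from a filtered 0.3 M stock, roughly four parts dibasic to one monobasic, at pH 7.4. That goes into low-glucose DMEM with 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, made weekly and changed twice weekly. My RNA baseline will be induced wells lacking added phosphate.

Photographs won't distinguish precipitate, and infrared might not either. I'll wash and fix using Tris-buffered saline, never PBS, then extract for 48 hours in 1 M HCl at 37 °C. Cresolphthalein and malachite green assays on the supernatant give me moles of calcium over phosphate. Anything far beneath 1.63 is doubtful, though identifying the phase takes X-ray diffraction.

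Others have had mixed outcomes, so I'll measure phosphate in each patient's spent medium.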